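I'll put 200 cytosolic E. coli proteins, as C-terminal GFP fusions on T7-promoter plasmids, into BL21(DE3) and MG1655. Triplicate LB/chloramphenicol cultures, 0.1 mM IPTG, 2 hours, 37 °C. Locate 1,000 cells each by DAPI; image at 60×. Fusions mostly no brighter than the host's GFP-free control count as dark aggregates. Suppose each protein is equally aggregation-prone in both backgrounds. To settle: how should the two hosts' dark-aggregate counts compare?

A T7 promoter is read by T7 RNA polymerase, and the E. coli polymerase does not recognise it. BL21(DE3) carries the T7 polymerase gene on its DE3 prophage under lacUV5 control, so IPTG switches on the polymerase and hence the fusion. Ordinary MG1655 has no such gene. IPTG can relieve repression at any lac operator on the plasmid, but there is still no enzyme to transcribe from the T7 promoter.

Can a dark cell then be taken to contain an aggregate? That requires the fusion to have been made in an amount that would be visible had it folded. In BL21(DE3), this should hold for many constructs, although some will be dark through poor expression or degradation. In MG1655 it fails across the whole collection, because stray transcription from the plasmid should give only traces of protein. DAPI will find the cells normally, and subtracting the GFP-free background will not distinguish absent protein from misfolded protein. All three replicates will share the error.

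MG1655 should therefore score all or nearly all of the 200 fusions as dark aggregates. BL21(DE3) should score far fewer, with the rest showing diffuse fluorescence or bright foci. This gap will appear despite equal aggregation propensity, because it reflects whether the proteins were expressed.

To make the comparison meaningful, use MG1655(DE3), or move the fusions to a promoter that both hosts recognise, such as tac or T5-lac. Check first that GFP alone, in the same vector, lights up both strains. Then run anti-GFP blots on the soluble and pellet fractions of dark strains. Count a fusion as a dark aggregate only when substantial protein is present in the pellet, and record those with little protein in either fraction as poorly expressed or degraded.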